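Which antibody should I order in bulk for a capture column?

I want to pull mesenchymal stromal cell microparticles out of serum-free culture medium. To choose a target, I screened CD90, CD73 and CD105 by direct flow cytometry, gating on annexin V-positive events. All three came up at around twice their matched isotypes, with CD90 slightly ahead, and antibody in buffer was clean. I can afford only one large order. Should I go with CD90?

Your three antibodies all give about the same small shift, and none has been tried on particles lacking its target. Nonspecific sticking to microparticles can produce a shift that size, so you may be ranking stickiness. An isotype can stick less than your antibody, and buffer contains no particles to stick to.

Before ordering, find cells confirmed to lack each marker, ideally several types. Harvest their microparticles using your exact medium and spins. Stain equal amounts of these and your stromal particles with the same filtered, titrated conjugate at one concentration. Run CD41 on platelet microparticles as a positive control, and analyse annexin V-positive and annexin V-negative events separately.

For each candidate, calculate stromal particle fluorescence minus negative particle fluorescence. Shortlist it only if that gap is consistently larger than the scatter among negative preparations. Since money depends on the answer, confirm your favourite by immunogold electron microscopy and try a small capture first.

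If none passes, the antigens might still be present below detection, but this screen gives you no grounds for the purchase.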